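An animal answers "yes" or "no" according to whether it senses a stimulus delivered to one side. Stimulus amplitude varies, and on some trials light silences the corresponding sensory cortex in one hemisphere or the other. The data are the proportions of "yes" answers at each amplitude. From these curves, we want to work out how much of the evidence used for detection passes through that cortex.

Suppose the animal says "yes" when b0 + b1 × amplitude, plus logistic noise, exceeds zero. Then P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))), where b0 is bias and b1 is sensitivity. Threshold is −b0/b1.

Let contralateral silencing remove sensitivity s. If the hemispheres feed competing circuits, a tentative explanation, it also pushes choices toward "no" by u. Ipsilateral silencing pushes toward "yes" by v. Assuming additivity gives these thresholds:

- The contralateral threshold is (−b0 + u)/(b1 − s).
- The ipsilateral threshold is (−b0 − v)/b1.
- The bilateral threshold is (−b0 + u − v)/(b1 − s).

Even when s is zero, the unilateral thresholds differ by (u + v)/b1, and the contralateral threshold exceeds baseline by u/b1. Bilateral silencing removes the bias when u equals v, exposing a potentially much smaller deficit. In practice, unilateral fits can miss s, so the procedure needs all three conditions.

1. Map both representations.

2. Run each silencing condition at every amplitude, including zero, sampling densely near threshold. One untested allocation gives each 12% of trials, off-brain light 10% and no laser 54%.

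3. The algebra requires equal suppression alone and together, so match light per site and verify by recording. Alternate a single beam rapidly, blanked during travel, with its second spot off the brain on unilateral trials.

4. Fit each curve, and report false alarms and d′ = z(hit rate) − z(false-alarm rate) by amplitude. Set animal numbers from pilot variability, assuming s is small.

5. Compare with laser-off. Pure sensory loss spares ipsilateral performance and persists undiminished bilaterally. Imbalance produces opposite intercept and false-alarm shifts that cancel. They can coexist. After confirming cancellation, estimate s as laser-off slope minus bilateral slope.

6. Reverse ports in some animals to see whether bias follows the answer or the movement.

Cancellation must be tested, since it rests on limited passive whisker data and findings elsewhere are mixed. Incomplete silencing can also make s look too small.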